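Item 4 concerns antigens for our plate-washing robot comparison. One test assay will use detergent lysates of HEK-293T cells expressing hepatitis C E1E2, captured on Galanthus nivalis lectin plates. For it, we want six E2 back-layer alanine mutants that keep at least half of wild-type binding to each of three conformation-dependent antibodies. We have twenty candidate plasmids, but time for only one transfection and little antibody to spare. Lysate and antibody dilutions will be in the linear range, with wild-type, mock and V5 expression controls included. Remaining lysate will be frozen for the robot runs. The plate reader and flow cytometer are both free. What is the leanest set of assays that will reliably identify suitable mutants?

The lectin will capture more than E1E2, because plenty of host glycoproteins in a lysate carry high-mannose glycans. They compete for the plate, but similarly in every sample, and we're working in the linear range with a mock for background. It will also capture misfolded and aggregated E2 from inside the cells. If we were asking how the back layer affects native folding, that mixture would matter, and flow cytometry might rank the mutants differently. But the robots will be washing this very mixture on these very plates, so cytometry would spend antibody on a form of the antigen we won't use.

The same reasoning covers the detergent. It might loosen a marginally stable mutant, and if so we want that mutant to fail. The V5 tag reports expression regardless of folding, which helps explain a weak signal, but dividing by it could promote a poorly expressed mutant that gives too little signal in use. We should judge binding at matched lysate dilution. Nor can one antibody stand in for the others, since a substitution can disturb one epitope and spare the rest.

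Freezing is the one manipulation that separates the screen from the robot runs. A destabilised mutant could pass fresh and lose binding on thawing. That's only a risk, but screening thawed material covers it without extra antibody. A single transfection is acceptable because we're qualifying these particular lysates for use.

We'll run only the lectin-capture ELISA, testing all twenty mutants against all three antibodies in duplicate with the planned controls. We'll freeze every lysate in single-use aliquots first and screen a once-thawed aliquot. Among mutants retaining at least half of mock-subtracted wild-type binding to every antibody, we'll take the six whose weakest result is highest. We're confident this identifies suitable lysates, though it can't guarantee that six qualify.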